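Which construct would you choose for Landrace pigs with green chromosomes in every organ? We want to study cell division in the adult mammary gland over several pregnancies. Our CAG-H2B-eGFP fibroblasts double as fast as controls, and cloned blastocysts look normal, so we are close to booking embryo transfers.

Use a heterozygous, promoterless IRES-H2B-eGFP knock-in in the ACTB 3′ untranslated region, leaving actin's coding sequence, stop codon and polyadenylation signal intact. It is about half as bright as CAG, which is plenty for imaging chromosomes, and can give healthy breeders.

CAG-H2B-eGFP pigs can pass every cell and newborn check, then develop severe neurodegeneration at three to five months, before your first mating. Excess histone fusion is the probable cause, though unproven. Avoid selecting for maximum brightness, and monitor gait in founders and offspring well past five months before expanding.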